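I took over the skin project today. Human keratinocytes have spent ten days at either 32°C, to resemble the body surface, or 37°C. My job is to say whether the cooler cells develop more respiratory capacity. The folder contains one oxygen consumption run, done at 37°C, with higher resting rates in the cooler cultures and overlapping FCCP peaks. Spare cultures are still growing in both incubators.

I should run both cultures together at 32°C and again at 37°C, comparing maxima within each run. My reason comes from mouse fat cells adapted to 31°C. Their basal rate stays about 2.5 times that of controls whether measured cool or warm, but a 37°C measurement can conceal their greater maximum. My overlapping peaks therefore establish neither unchanged capacity nor reserve lost through adaptation. I can't assume keratinocytes behave alike. If the cooler cultures pull ahead after FCCP only at 32°C, the warm run was hiding a difference.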